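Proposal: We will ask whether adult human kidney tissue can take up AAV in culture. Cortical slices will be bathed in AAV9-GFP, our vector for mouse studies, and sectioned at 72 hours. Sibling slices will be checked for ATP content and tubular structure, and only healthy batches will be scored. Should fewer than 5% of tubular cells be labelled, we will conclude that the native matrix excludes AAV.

Review: Dying slices would be most readers' concern, but scoring only healthy batches deals with that.

My difficulty is that a property of the tissue is inferred from a single carrier validated elsewhere. A carrier poorly matched to its target cells gives a negative result with or without a barrier around them.

AAV9 labels only a few percent of cultured human renal epithelial cells even when they lie fully exposed. Slices may behave differently, but I suspect that your threshold would be met regardless of the matrix, and a usable model abandoned.

Please lead with AAV6, which labels most renal monolayer cells and lights kidney organoids almost throughout, for reasons not yet established. Compare it with AAV2 and AAV9, using identical cassettes, about 100,000 vector genomes per cell and untransduced controls. At 72 hours, score LTL-positive tubules at the cut surface and at depth. Exclusion becomes a credible explanation only if a capsid that labels the surface well fails further in.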